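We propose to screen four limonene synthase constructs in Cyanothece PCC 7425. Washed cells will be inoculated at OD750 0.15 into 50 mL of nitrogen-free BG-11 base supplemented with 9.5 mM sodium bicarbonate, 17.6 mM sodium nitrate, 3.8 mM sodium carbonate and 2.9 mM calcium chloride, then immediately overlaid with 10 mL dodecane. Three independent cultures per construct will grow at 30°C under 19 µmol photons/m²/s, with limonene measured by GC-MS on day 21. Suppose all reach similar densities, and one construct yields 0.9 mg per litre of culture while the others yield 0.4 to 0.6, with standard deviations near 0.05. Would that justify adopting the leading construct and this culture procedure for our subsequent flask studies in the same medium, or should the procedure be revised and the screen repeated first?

The medium is my first concern. With 2.9 mM calcium and that much carbonate, some calcium carbonate will probably precipitate, especially as photosynthesis raises the pH. It could carry down phosphate or iron and inflate OD750. But every construct gets the same medium, the later studies will use it too, and the titres are per litre, so mineral turbidity doesn't enter the result. It would matter more if I were claiming productivity per cell.

Next, freshly washed, dilute cells meet dodecane with no recovery period. Could that stall them? Dodecane is generally well tolerated, the light is gentle, and the added nitrate means the nitrogen-free base doesn't starve them. All cultures also reach similar densities with closely agreeing titres, which gives me no sign of erratic establishment.

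Once made, limonene can stay in the cells, enter the overlay, oxidise or escape as vapour. It partitions strongly into dodecane, and adding the overlay immediately captures early production. Some may be lost over 21 days, but the same molecule in matching flasks should be lost in similar proportion. At the GC-MS, converting from 10 mL of overlay to 50 mL of culture applies equally to all, so that can't reorder them either. A single endpoint could hide different rates or declining expression, but accumulated titre under these conditions is what I'm selecting for.

That leaves chance. The lead over the runner-up is at least 0.3 mg/L, and with three cultures and standard deviations near 0.05, the standard error of that difference is about 0.04. A gap of roughly seven standard errors is far more than picking the best of four would explain.

I'm confident in the ranking for flask studies in this medium. I would adopt the leading construct and the procedure as written, without repeating the screen.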